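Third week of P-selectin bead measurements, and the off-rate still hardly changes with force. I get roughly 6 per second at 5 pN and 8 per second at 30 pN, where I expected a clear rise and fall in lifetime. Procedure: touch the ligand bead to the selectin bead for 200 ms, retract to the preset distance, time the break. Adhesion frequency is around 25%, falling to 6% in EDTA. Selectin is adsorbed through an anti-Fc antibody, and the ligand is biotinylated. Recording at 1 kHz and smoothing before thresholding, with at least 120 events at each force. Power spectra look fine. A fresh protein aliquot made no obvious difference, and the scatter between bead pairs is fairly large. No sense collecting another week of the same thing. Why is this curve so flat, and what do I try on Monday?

My best bet is that you're averaging away the peak. A preset distance gives different forces for different bead pairs, and 5 and 30 pN may lie on either side of the maximum, usually around 10 to 20 pN. Your EDTA result also suggests that up to a quarter of events are nonspecific.

Before Monday, rebin the raw events by measured force, with minimal smoothing so that brief bonds survive. Time each from reaching full load.

On Monday, zero each pair and sample 5, 8, 11, 15, 20 and 30 pN, ideally with force feedback. Improve blocking until EDTA adhesion is below 2%, and dilute the ligand to about 15% adhesion.

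If it stays flat, couple the selectin covalently, because the adsorbed antibody or Fc link may be failing first. An abrupt retraction may also change how the bond breaks. To check, run slow ramps on the same preparation and compare off-rates at matched forces. Disagreement suggests that loading history matters.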